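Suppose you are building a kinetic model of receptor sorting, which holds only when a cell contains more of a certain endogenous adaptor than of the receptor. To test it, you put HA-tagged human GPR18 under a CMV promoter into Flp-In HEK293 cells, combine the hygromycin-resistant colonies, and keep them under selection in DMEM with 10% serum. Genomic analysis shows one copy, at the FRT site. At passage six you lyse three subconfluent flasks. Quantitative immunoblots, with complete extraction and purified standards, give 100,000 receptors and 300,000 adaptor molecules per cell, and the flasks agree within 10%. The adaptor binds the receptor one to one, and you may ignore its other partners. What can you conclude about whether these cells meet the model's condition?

Your blots give three adaptors for every receptor in the lysate. Complete extraction and purified standards deal with the main worries about calibration, and a 10% spread is small beside a threefold difference. With one-to-one binding and no competing partners, the average excess looks secure.

The model, though, needs that excess inside each cell. Dividing a lysate measurement by cell number describes a typical cell only when the protein is spread fairly evenly. That is a reasonable starting assumption for an endogenous adaptor, and Flp-In is meant to make it reasonable for a transgene too. One copy at one site does remove differences in copy number and insertion position, so pooling colonies is not itself much of a concern.

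But identical DNA does not guarantee identical expression. The CMV promoter can be silenced in some cells while staying strong in others, and colony outgrowth plus six passages allows time for that, especially if making GPR18 slows growth. Hygromycin does not close this gap, because resistance is driven by a separate SV40 promoter at the landing site. A cell can remain resistant while making little receptor. Agreement among flasks does not help either, since each would contain the same mixture.

How uneven would expression need to be? If half the cells made all the receptor equally, they would have 200,000 each and still qualify. At one third, the excess disappears. At one fifth, they would have 500,000 each, so every cell contributing a sorting signal would violate the condition while giving exactly your blot result. Nothing here shows that this has happened, but nothing measured excludes it.

I would conclude confidently that adaptor exceeds receptor on average, and treat the condition as still unestablished for the cells that express GPR18. Before fitting the model, run anti-HA flow cytometry on fixed, permeabilised cells, so that internal receptor counts, with parental cells defining background. Scale the distribution to your mean of 100,000 and see how much of the receptor lies in cells approaching or exceeding 300,000.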